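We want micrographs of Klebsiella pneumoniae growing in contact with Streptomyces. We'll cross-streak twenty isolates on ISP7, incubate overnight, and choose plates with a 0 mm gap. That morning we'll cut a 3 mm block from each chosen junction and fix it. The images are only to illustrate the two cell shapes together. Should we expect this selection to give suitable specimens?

You're sorting by one local reading, which misleads whenever something relevant lies outside its reach. Genome modellers, for example, misplace chromosomes when they keep only frequent DNA contacts and ignore the many rare ones. In your system, Klebsiella can grow beside an active producer and be inhibited farther out, so some of your zeros may belong to antibacterial isolates.

That would matter if you were labelling them inactive. You only need the organisms to meet in the block you cut, and the gap reports exactly that. A bare stretch farther along cannot change what is at the junction.

Expect suitable specimens. Choose the 0 mm plates, and cut and fix them as planned.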